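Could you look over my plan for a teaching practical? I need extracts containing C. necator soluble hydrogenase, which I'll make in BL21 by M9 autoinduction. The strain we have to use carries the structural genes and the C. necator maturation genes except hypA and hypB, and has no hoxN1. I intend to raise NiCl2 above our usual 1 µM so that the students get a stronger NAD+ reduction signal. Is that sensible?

Yes, raise the nickel. Extra nickel is useless or harmful for this enzyme when the strain has the C. necator insertion proteins HypA and HypB, especially alongside the permease HoxN1. Yours lacks all three, and in such a strain a higher dose does help, although it restores only part of the activity.

Dose responses vary from lab to lab, so compare specific activity and final optical density with your usual cultures when you prepare the extracts. Go ahead with the increase, and plan the practical around a partial recovery.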